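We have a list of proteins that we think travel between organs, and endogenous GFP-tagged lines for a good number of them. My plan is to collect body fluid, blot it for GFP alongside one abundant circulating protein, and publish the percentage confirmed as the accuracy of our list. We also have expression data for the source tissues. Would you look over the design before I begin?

Blots like these can miss half or more of the proteins that truly circulate, because tags disrupt folding or secretion, processing removes them, and background masks weak bands. Your percentage therefore reflects the assay as well as the list. Evidence on the size of this loss is limited, so measure it yourself.

1. Obtain at least five independently established circulating proteins with tags like yours, covering the candidates' abundance, size and processing.

2. Handle all lines alike. Count only reproducible, correctly sized bands that are absent from an untagged line and exceed leakage from an intracellular GFP line.

3. With k of n controls detected, keeping every failure in n, sensitivity is s = k/n. Report its 95% interval, [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84). If none appears, troubleshoot first.

4. For N candidates, compare your confirmations with N × s. A similar count fits a sound list, while far fewer suggests false candidates or easier controls.

5. Label the remainder inconclusive. Before blaming low expression, compare transcript levels of detected and undetected lines with a Mann–Whitney test.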